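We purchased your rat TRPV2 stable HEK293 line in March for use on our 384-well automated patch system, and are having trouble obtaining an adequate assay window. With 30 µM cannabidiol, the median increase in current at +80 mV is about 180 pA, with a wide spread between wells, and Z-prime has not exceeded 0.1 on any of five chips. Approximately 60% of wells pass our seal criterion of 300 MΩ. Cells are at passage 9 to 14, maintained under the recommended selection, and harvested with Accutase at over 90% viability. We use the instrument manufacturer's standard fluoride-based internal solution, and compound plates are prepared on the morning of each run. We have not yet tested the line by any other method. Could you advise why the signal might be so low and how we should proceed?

The most likely explanation is that cannabidiol alone is activating only a small fraction of the channels, as it acts slowly at room temperature and is readily lost to plastic. However, these results cannot yet exclude low expression.

We suggest first running one chip with vehicle, your usual cannabidiol preparation, freshly diluted cannabidiol and 1 mM 2-APB, a strong agonist of rat TRPV2. Include parental HEK293 cells if available. The results should distinguish the following causes.

1. If 2-APB gives large currents and fresh cannabidiol outperforms your usual preparation, compound is being lost. Dilute from DMSO immediately before use in glass-coated plates, and make two or three additions per well.

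2. If 2-APB works but both cannabidiol groups remain weak, activation is limiting. Extend exposure to five minutes, or combine cannabidiol with a barely active concentration of 2-APB, titrating from about 100 µM, as the two act synergistically. For blocker screening, 2-APB alone near its EC80 may be simplest.

3. If both agonists are weak, the recording conditions may be responsible. Compare a fluoride-free internal solution, accepting a lower seal rate, and wash out any high-calcium seal enhancer thoroughly, since calcium promotes TRPV2 desensitisation.

4. If responses remain small, expression may be low or uneven. Test 2-APB on adherent cells by calcium imaging or manual patch, alongside parental cells and a fresh thaw of your earliest vial. Strong responses would point back to harvesting or chip conditions, while recovery only in the fresh thaw would indicate culture drift.

Leak may also explain much of the spread. A 300 MΩ seal passes about 270 pA at +80 mV, which exceeds your signal, so try reanalysing your existing chips using only wells with stable baselines and seals above 500 MΩ.

If the fresh thaw also responds poorly, please send us the lot number and example traces so that we can investigate the batch and discuss replacement.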